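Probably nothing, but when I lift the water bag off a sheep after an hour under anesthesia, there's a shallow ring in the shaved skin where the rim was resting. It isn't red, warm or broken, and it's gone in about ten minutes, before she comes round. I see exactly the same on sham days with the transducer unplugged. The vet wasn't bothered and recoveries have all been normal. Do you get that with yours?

That sounds like an ordinary pressure mark, the same sort of thing a sock leaves on your ankle. I don't have sheep of my own to compare, but it's what I'd expect after a water bag has rested on shaved skin for an hour. The rim pushes a little fluid out of the tissue underneath, and the dent fills in once the weight comes off.

Seeing the same ring with the transducer unplugged tells you it isn't from the ultrasound. With intact skin, no redness or warmth, and nothing left after ten minutes, I agree with your vet and would carry on as you are.

There's no need to pad the rim or reposition the bag partway through, which could disturb your aim or let air into the coupling. A line in the session record, such as "transient rim indentation, gone in ten minutes, also seen with sham", is enough to save the next person wondering.

I'd only revisit it if the mark changed, for example:

- It starts lasting for hours or is still there the next day.
- The skin becomes red, swollen, tender or broken.

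In that case, show the vet and take some weight off the rim by supporting the bag from its holder or filling it a little less. The same support would be sensible if you ever move to much longer sessions or a heavier bag.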